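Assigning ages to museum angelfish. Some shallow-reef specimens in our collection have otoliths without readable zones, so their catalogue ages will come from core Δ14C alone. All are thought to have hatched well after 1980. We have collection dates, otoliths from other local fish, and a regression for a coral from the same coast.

1. Analyse 25 to 30 local adult otolith edges spanning three decades, because collection dates fix their timing without zone counts.
2. Fit Δ14C against mid-formation date and check any known-age angelfish juveniles against it, since species may differ.
3. Subtract this line from the coral's over shared years. Measurement is essential, as even a smooth record from beside a river can lie high.
4. Read core dates from the otolith line. A high coral would shorten ages by about the difference divided by the annual decline, and a low one would lengthen them.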